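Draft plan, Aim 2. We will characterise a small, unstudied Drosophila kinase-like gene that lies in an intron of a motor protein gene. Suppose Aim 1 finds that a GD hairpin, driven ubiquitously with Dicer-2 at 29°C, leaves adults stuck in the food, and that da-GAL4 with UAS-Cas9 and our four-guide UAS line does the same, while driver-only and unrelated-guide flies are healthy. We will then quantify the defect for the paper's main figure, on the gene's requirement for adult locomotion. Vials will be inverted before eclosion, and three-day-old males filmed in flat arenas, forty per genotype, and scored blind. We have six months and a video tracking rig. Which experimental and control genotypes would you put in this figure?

The tracker will measure how far and how fast a fly moves, and a damaged motor protein could reduce both just as well as loss of the kinase-like gene. Since one gene sits inside the other, I need to ask whether each reagent can reach the host.

Four guides cutting within an intron can produce deletions and rearrangements, which could remove a host enhancer, disturb splicing or extend into exons. The unrelated guides control for Cas9 and cutting in general, but not for damage at this locus. The hairpin is less suspect, because it acts mainly on cytoplasmic RNA after introns have been removed. Still, it could overlap an alternative host exon or hit another transcript, particularly with extra Dicer-2 at 29°C.

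Agreement between the methods makes unrelated off-targets unlikely, and I think the small gene is probably responsible. But getting stuck in food is a common outcome for weak flies, so two different insults could look alike. More hairpins or guides would stay within the same intron, whereas restoring the small gene from elsewhere would separate it from its host. Six months should be enough for that.

Other explanations trouble me less. Inverting the vials should prevent food on the legs from masquerading as poor walking, and healthy driver controls argue against toxicity from the drivers or temperature. Forty males scored blind should be ample for so strong a defect. Ubiquitous disruption will not distinguish faulty development from faulty adult function, but the figure can claim a requirement without specifying when.

I would show five genotypes. The RNAi pair would be the driver with Dicer-2 and the GD hairpin, and the same driver with Dicer-2 crossed to the GD background strain. The other three would be da-GAL4 and Cas9 with unrelated guides, with the four guides, and with the four guides plus a guide-resistant genomic copy of the small gene, inserted elsewhere and containing no host exons. My one precaution would be to match rearing temperature and background within each comparison. I expect rescue, with moderate confidence, and would make the attribution depend on it.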